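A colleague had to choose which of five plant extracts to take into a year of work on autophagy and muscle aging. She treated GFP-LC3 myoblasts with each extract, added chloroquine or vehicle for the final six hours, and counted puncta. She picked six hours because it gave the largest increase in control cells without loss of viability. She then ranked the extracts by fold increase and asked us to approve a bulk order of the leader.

The order should wait. Chloroquine can put LC3 on membranes other than autophagosomes, so the leading extract might simply enhance that response. Good viability and strong accumulation do not exclude this.

She should first put the reporter into matched myoblasts unable to form autophagosomes. Deleting FIP200 is suitable because it leaves LC3 attachment to other membranes intact. Both lines then need a chloroquine and vehicle time course under every extract and the control, with a parallel check of lysosomal impairment.

For each line, she should subtract the vehicle mean from the drug mean. Exposure is long enough once lysosomes are impaired and normal cells reproducibly gain puncta. It is too long once the knockout starts gaining them, counts saturate or cells deteriorate. She should use one intermediate time throughout, accepting a partial block, and verify that the confidence interval for the knockout's gain there excludes anything that could reorder the candidates. Without a shared window, she needs another dose or inhibitor.

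She can then rank by log2(drug mean/vehicle mean), showing both means and their difference too, since high baselines depress ratios. A different kind of block, calibrated likewise, should confirm the winner.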